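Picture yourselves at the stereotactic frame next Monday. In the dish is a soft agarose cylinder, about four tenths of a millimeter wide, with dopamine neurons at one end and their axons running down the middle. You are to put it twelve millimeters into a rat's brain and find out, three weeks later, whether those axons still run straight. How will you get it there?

Most of you will say a thin needle and gentle hands. Yet in rats, open needles occasionally leave such grafts with squashed cell clusters and rippled axons from the first moment. Cover the tip, and they arrive without visible compaction. We have only a little descriptive histology for this, and no paired trial, but you should act on it.

So on Monday, slide a sleeve with a sealed, slit-weakened end over your loaded needle. Go to depth, fix the needle, and pull the sleeve up until it pops open. Then hold the plunger still and bring needle and sleeve out.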